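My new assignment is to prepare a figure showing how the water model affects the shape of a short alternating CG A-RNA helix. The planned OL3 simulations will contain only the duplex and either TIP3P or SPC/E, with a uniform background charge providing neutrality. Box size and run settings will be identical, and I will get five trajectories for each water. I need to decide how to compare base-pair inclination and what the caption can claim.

The usual approach is to subtract the two mean inclinations and credit water, and its flaw is that a new water model normally brings new ion parameters with it. In this duplex with K⁺, those parameters account for much of the higher inclination in SPC/E. With matched ions in the boxes, I would have to exchange the ion sets in both directions before writing any caption.

But my boxes will hold only RNA and water. The background charge is handled identically in both, and there are no ions whose parameters could differ. The simple subtraction is therefore right, and I expect TIP3P to come out lower, as it does in the absence of ions.

I'll discard equilibration, omit two base pairs at each end, and average inclination within each trajectory. Then I'll plot the five values for each water and take the SPC/E mean minus the TIP3P mean. If that gap clears the scatter among replicates, my caption will attribute it to the water model under ion-free conditions.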